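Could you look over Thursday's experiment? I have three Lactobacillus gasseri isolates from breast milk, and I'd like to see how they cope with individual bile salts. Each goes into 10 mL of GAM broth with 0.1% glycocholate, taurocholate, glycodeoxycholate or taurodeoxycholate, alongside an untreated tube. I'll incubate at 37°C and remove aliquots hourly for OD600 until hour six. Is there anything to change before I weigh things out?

Weigh out half as much glycodeoxycholate: 5 mg per 10 mL, giving 0.05%. At 0.1%, it can slowly turn a GAM culture solid and leave you unable to remove the later aliquots. The lower dose should get you through all six hours.

Use the planned 10 mg per tube for the others. That includes taurodeoxycholate, which stays workable despite its shared deoxycholate core.

This behavior is sparsely documented, so rehearse the full incubation on Wednesday with inoculated and sterile tubes, pipetting each hourly. Reduce any dose that causes thickening and try it again.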